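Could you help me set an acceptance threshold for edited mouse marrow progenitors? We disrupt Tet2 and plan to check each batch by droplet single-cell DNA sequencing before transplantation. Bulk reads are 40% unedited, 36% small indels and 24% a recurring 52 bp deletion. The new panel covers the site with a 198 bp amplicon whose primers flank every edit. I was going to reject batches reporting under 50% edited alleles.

That threshold could make you discard well-edited batches. Your deletion leaves a 146 bp product, and products below roughly 170 bp are suspect in droplet assays. Deletions beyond about 40 bp can go substantially under-reported despite intact primer sites.

1. Expect a reading near your small-indel frequency, 36%. This is the bulk edited fraction multiplied by the share of edits that are not long deletions, or 0.60 × 0.60. If the software excludes missed alleles instead of calling them unedited, expect 0.36/0.76, or 47%. Both would fail your threshold.

2. Before fixing any threshold, split one batch between bulk and single-cell sequencing. Compare allele frequencies by indel length. A shortage of only the 52 bp deletion points to the assay.

3. If it is depleted, examine raw junction reads, depth per cell and uncalled cells to separate library loss from failed calling. Try a longer amplicon whose reads still reach the cut, though that remedy is unproven.

This bias has little evidence behind it so far, so plan around 36% only until your split batch settles the matter.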